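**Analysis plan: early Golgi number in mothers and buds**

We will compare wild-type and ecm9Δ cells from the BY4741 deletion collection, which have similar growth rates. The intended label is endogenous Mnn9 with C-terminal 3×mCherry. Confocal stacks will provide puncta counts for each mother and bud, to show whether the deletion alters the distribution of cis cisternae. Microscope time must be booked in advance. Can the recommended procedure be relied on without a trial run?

Only some parts can. Sec7 accepts this tag and localizes normally in ecm9Δ, making it a dependable tagging control, although it marks the late Golgi. Yol107w accepts C-terminal 3×EGFP there, but its use for cis imaging needs testing, as would any smaller tag.

Mnn9 cannot be assumed to work. It and Anp1 are hard to tag in this mutant, judging solely from failed constructions, with less evidence for Mnn9. Both are also reduced in Golgi obtained by one purification approach.

We will therefore tag MNN9 and SEC7 in both strains in parallel. Control failure will prompt transformation troubleshooting. Failure restricted to mutant MNN9 will prompt trying another marker or tag, with no inference of lethality.

Replacements will be checked for colocalization with Anp1 in wild type. For every marker, we will also compare total and punctate fluorescence between strains, because dimming or dispersal makes counts unreliable. Any claim of altered distribution will require support from a second, non-glycosyltransferase cis marker. We will book a pilot now and the main sessions after these checks pass.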